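Even a gentle density separation makes neutrophils release myeloperoxidase, the enzyme by which some blood analysers recognise them. The depleted cells stain faintly, and some are counted as another type of white cell, the monocyte.

Stimulated macrophages can go further and burst. They then stop contributing to whole-well measurements of mitochondrial oxidants, and their response is understated. In each case, disturbance removes the evidence from the cells most disturbed.

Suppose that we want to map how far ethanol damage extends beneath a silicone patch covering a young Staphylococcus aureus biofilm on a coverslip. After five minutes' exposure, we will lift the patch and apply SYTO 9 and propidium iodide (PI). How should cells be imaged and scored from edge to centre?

The map requires injured cells to retain something stainable. Bacteria stripped of nucleic acids would lose their signal, like the macrophages, and could be misfiled, like the neutrophils. Badly damaged zones might then appear sheltered.

The misfiling arises because SYTO 9 additionally labels the cell's outline, where PI fails to replace it. Seemingly empty cells can persist as green rings that look live in widefield. Evidence across laboratories is mixed, so test for rings at each position.

Use structured illumination with separate channels. Count PI-free green interiors (I), red interiors (R) and hollow rings (H), and plot I/(I+R+H). Widefield overviews give only an upper bound on survival and a lower bound on damage, and neither holds if extracellular red shells are common.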